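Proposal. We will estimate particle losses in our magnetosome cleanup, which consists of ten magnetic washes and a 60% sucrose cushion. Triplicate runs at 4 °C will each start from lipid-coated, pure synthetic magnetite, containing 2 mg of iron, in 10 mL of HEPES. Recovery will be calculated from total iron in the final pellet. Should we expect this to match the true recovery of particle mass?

Review. I first asked whether anything else could produce your signal and be booked as product. That happens in sugar engineering, where lost lectin binding is scored as conversion although side products also fail to bind. With bacterial extracts, unlysed cells can come through this very cleanup, and an estimated 55–75% of their iron isn't magnetite. Lysis of 90% can then exaggerate free magnetosomes by roughly 25–45%, so that worse lysis appears to yield more.

Your input, however, is synthetic magnetite in buffer, with no cells and no second pool of iron. Iron recovery should match particle recovery. Divide the pellet's iron by 2 mg, as proposed.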